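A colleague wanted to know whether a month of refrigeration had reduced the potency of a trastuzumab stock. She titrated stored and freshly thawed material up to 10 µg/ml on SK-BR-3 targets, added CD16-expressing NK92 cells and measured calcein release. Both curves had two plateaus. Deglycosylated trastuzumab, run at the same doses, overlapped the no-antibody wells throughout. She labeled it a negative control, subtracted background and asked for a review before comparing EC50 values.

Her analysis can proceed as planned. A deglycosylated control becomes a concern when its inactivity in a binding assay or cell line is assumed to carry over to primary NK cells. Those cells can respond to far less antibody, so a weakened Fc may still drive substantial killing at high doses. Subtracting that signal would remove part of the response being measured.

Here the effectors are NK92 cells, and the question concerns two stocks tested in that same system. The control also matches the no-antibody wells at every concentration used. It is a valid negative for this experiment, and either set of wells gives the same background within noise.

She should fit a four-parameter logistic curve to each stock, confirm that the slopes and plateaus are comparable, and divide the fresh EC50 by the stored EC50 to obtain relative potency. She can then judge that ratio against the assay's normal variation between runs. Answering her storage question requires no extra controls or donor cells.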